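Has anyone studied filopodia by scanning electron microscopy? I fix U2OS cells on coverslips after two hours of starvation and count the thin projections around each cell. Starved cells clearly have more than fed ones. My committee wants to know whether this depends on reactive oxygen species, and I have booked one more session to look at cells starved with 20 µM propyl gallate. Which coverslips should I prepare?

Above all, prepare cells starved with and without 60 µg/mL catalase, present for the full two hours before fixation. Catalase eliminates H₂O₂ from the medium, whereas propyl gallate probably makes more of it by acting as a superoxide dismutase mimic. Since H₂O₂ seems to be the messenger, your planned treatment can produce extra filopodia and tempt you to rule out ROS wrongly.

You also need fed coverslips with and without 0.2 mM H₂O₂ for two hours. Keep propyl gallate as a supporting test on fed cells, starved cells and starved cells given catalase, all with the same ethanol concentration.

Process everything together, and tally number separately from length. The fraction inhibited is (starved − starved with catalase) / (starved − fed), using the means within each independent preparation.

You have a good case for extracellular H₂O₂ if catalase blocks the rise and peroxide recreates it, especially if catalase also erases the propyl gallate boost. That boost is not widely characterized, so check how large it is in your fixed samples.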